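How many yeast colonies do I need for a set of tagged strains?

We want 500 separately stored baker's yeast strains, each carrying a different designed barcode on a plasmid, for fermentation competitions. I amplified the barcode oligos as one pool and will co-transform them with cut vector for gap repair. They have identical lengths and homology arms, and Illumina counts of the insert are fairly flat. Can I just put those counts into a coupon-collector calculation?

You can, but it gives you a best case. You will be drawing from yeast colonies, and uptake, plasmid assembly and growth all come after the sample you sequenced. Matching lengths and ends do not guarantee that proportions survive cloning. Forecasts from insert counts can overshoot by tens of percentage points, so leave room for getting only half the barcodes. The evidence for that figure is thin and may not carry over to gap repair. Here is how to find out for your pool.

First, estimate your independent transformants and make sure they greatly outnumber your intended picks. Limit liquid recovery, because daughter cells merely duplicate existing clones.

Second, and most importantly, measure what grew. Keep some selective plates for picking and wash the colonies off representative others, collecting many more than you intend to pick. Extract DNA and sequence the plasmid barcodes using the fewest PCR cycles that work.

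Third, subsample the insert and colony reads to the same depth. Look for lost barcodes, poor correlation and an increased Gini coefficient, all of which point to skew.

Fourth, sequence a few dozen colonies separately. Let u be the fraction giving one clean, readable barcode and q the fraction of those matching a design exactly. These colonies tell you about quality but are too few to reveal coverage.

Fifth, take each barcode's frequency p from the plate wash and compute 1 − (1 − u·p·q)^N. The mean over all 500, with unseen barcodes scored as zero, is your expected coverage from N picks. Read your pick count off this curve. Should it stall below your goal, repeat the cloning independently or reorder the absent barcodes as a small pool. Picking harder scarcely helps with those.

Finally, work in batches, graphing distinct correct barcodes against picks. Update the forecast if discoveries lag, and quit when a new barcode is cheaper to make than to find.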